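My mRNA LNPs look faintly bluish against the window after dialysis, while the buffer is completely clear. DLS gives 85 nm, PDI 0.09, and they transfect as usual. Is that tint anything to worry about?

No, a faint blue tint is just what a good LNP suspension looks like. Particles of around 85 nm scatter blue light much more strongly than red, giving the opalescence often called the Tyndall effect. Your buffer looks clear because it contains nothing large enough to scatter noticeably. With a PDI of 0.09 and normal transfection, you can carry on using the batch.

The strength of the tint depends on concentration and very steeply on particle size, so two good batches can look a little different. It can also become more obvious after dialysis, because the particles often fuse and grow somewhat as the pH rises and the ethanol leaves. The same tube may look bluish against a dark background and slightly yellow with a light directly behind it, which is the same scattering seen from another angle.

Appearance makes a handy check before each use, and these are the changes I would act on:

- A turn to milky white at the same concentration suggests that the particles have grown or aggregated.
- Flecks, sediment or a film at the surface suggest that lipid is coming out of suspension.
- A marked loss of tint after filtering or concentrating suggests that you have lost particles on the membrane.

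For the first two, repeat the DLS. A size increase of more than roughly 20%, or a PDI climbing past 0.2, would make me check encapsulation and potency before an important experiment. For the third, measure RNA recovery with RiboGreen in the presence of Triton, which is also more reliable than absorbance on intact particles because scattering inflates the reading.

Keep this batch at 4 °C for short-term use, mix it by gentle inversion, and freeze it only with a cryoprotectant such as 10% sucrose. A phone photo against a black card, with the buffer beside it, will give you a useful reference for later preps.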